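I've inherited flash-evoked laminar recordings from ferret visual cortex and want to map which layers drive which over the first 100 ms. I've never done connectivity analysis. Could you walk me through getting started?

Start with current source density (CSD) and response latencies, then add time-varying Granger causality. The CSD shows where and when input arrives, giving you something to judge the connectivity against.

First find the contact spacing, channel order, reference, acquisition filters, anaesthetic state and trial count, and check that triggers match the actual flash. Ideally you want 100 or more trials and spacing of 100 microns or less. Epoch from 200 ms before to 300 ms after the flash, reject artefacts and interpolate isolated dead channels. Keep filtering minimal, since it smears timing.

Compute the CSD as the negative second spatial derivative of the field potential, with light smoothing across depth. The earliest strong sink in the average usually marks layer 4, and multiunit onset can confirm it. Then take single-trial CSD from one upper, one middle and one deep site. Avoid interpolated channels and sites calculated from overlapping contacts, because shared noise creates false links.

Downsample to about 500 Hz and fit a multivariate autoregressive model across trials, separately for each penetration. This asks whether one layer's past improves prediction of another. The response changes quickly, so I'd use an adaptive filter such as STOK, starting with 5 to 10 lags, and summarise direction with partial directed coherence. Sliding 50 ms windows in the MVGC toolbox are easier to troubleshoot, but blur the sequence. Either way, 100 ms is too short to say much about low frequencies.

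If you try the General Linear Kalman Filter at 1 to 2 kHz to catch shorter delays, fit each trial separately and average the connectivity, accepting slightly late peaks. With usual settings at those rates, fitting all trials together can overfit and miss the driver even when the fit looks good.

The main trap is that thalamic input reaches several layers at different delays, which can look like one driving another. Run the analysis with and without the average evoked response subtracted, and compare against baseline and data with trials shuffled independently for each layer. Trust links that beat the shuffles and repeat across animals, though even these show prediction rather than proof of drive.

Take your cleanest penetration through everything first. Early flow from layer 4 to the upper layers is a reasonable sanity check.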